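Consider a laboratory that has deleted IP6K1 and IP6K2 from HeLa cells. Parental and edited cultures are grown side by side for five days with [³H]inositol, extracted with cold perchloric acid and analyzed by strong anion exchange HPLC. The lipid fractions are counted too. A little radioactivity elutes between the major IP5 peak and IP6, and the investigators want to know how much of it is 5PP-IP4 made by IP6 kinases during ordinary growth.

Two minor peaks occupy this region, and they can respond to IP6K loss in opposite ways. The first, I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, rises. The second, at the 5PP-IP4 position, can fall steeply without reaching baseline. Summing them hides the fall, while calling the entire second peak 5PP-IP4 overstates the pool. Dismissing it as contamination is also wrong, since most of it may require IP6Ks.

1. Confirm that IP6K3, IP7 and IP8 are undetectable in the edited cells.
2. Prepare standards with recombinant IP6K1. Labeled IP6 with ADP marks the first peak, and labeled I(1,3,4,5,6)P5 with an ATP-regenerating system marks the second.
3. Collect fractions narrow enough to integrate each peak alone.
4. Divide the second peak by lipid counts, then calculate R as edited over parental in at least three experiments.
5. Report 1 − R as the IP6K-dependent share and the remnant as unidentified.

The estimate runs low if the co-eluting material increases after editing. Because the evidence covers only one cell line and separation method, each laboratory must determine R itself.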